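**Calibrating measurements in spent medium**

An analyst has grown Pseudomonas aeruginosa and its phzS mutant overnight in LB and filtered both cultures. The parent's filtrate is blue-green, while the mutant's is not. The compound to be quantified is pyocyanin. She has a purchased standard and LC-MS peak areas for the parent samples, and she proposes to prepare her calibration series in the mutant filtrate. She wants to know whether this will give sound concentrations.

A mutant's suitability depends on what it must supply. Trouble arises when a phzS mutant is expected to provide the intermediate 5-methylphenazine-1-carboxylic acid (5MPCA), which may fail to accumulate in its supernatant. Laboratories differ on this point, so anyone needing 5MPCA should check by LC-MS. An alternative source is E. coli expressing phzA-G, phzM and a late-frameshifted phzS, grown under selection at 30 °C, with 5 mM dithiothreitol added to the filtrate for greater inhibitory activity.

Here the analyte is pyocyanin. The mutant need only supply a similar background without that compound, so the analyst should proceed as proposed.

She first injects unspiked mutant filtrate to confirm that nothing interferes at m/z 211.0866 at the standard's retention time. She then spikes portions with known pyocyanin concentrations spanning the expected range and processes them exactly like the samples. Within the linear range, concentration equals peak area minus the fitted intercept, all divided by the slope. Spiking one parent sample checks that recovery is comparable in both backgrounds.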